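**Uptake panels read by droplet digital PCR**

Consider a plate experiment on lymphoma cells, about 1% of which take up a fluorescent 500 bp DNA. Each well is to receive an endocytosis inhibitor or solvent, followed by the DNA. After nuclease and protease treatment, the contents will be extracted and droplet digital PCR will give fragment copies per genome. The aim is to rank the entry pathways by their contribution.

Droplets partition extracted molecules, so each result is still a sum over all the cells in a well. If a drug silenced the original 1% while admitting a similar amount into another 4%, the well would read four times the control despite perfect inhibition. In tumor cells with such rare uptake, some inhibitors do raise the digestion-resistant signal, by roughly 5- to 30-fold. The drugs responsible differ from one cell type to another.

Titrate several inhibitors for each pathway and prepare a duplicate plate for flow cytometry. Add an impermeant dye along with the DNA, then compare each treatment with solvent to judge whether probe in permeable cells is minor relative to normal uptake.

Where dye-positive cells carry much probe, begin by trying a lower concentration, another inhibitor or sorting intact cells. Where they carry little and neither labeling nor copy number has risen, interpret the well normally. If either has risen, strip and image dye-negative cells to distinguish attachment from entry.

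Leave wells with large, unexplained increases out of the ranking, and report that they did not test their pathways.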